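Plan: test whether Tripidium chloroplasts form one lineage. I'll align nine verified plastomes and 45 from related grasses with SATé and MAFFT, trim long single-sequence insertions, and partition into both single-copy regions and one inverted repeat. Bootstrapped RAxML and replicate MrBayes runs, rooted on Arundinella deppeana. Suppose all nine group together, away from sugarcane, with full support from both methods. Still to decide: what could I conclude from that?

The obvious reading is that Tripidium chloroplasts form one lineage, distinct from sugarcane's. Could hybridisation undo that? The plastome is inherited essentially as one locus, usually maternally, so chloroplast capture could give it a different history from the nuclear genome, even with full support. That would matter for a claim about species relationships or generic limits. My question is about the chloroplasts themselves, though, and a captured plastome still falls with its true plastome relatives. With verified material, 45 related plastomes giving the group ample chance to break up, and both methods agreeing, the reading holds. The sampled Tripidium chloroplasts form a single, strongly supported lineage, separate from that of sugarcane.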